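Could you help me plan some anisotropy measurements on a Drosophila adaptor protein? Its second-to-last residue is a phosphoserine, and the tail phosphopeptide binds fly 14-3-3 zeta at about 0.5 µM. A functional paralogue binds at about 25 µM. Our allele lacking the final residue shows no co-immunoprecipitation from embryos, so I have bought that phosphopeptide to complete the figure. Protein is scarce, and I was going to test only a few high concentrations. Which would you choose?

I would run a full curve and expect its midpoint around 1.5 to 13 µM. That is your parent Kd multiplied by 3 to 25, and it would make the mutant tighter than your working paralogue. The factor comes from only two related channel tails, so let the pilot test it for your adaptor.

Your blank immunoprecipitation reflects both affinity and phosphorylation. Occupancy is approximately f × P/(Kd + P), with f the fraction phosphorylated and P the concentration of excess 14-3-3. The missing residue may make the tail a poorer kinase substrate, while weaker binding leaves its phosphate less protected. Your purchased peptide bypasses both problems.

Here is the order I would work in.

1. Save protein by using small volumes and widely spaced dilutions from 1 nM to about 100 µM. Keep labelled peptide near 10 nM and include an unphosphorylated control. Start with zeta, since you know it binds the parent well.
2. Fit anisotropy = baseline + amplitude × P/(Kd + P), and spend your remaining protein near the midpoint.
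3. Run the parent and paralogue in the same assay, since switching methods can shift values fivefold.
4. Give unphosphorylated parent and mutant tails a brief incubation with the relevant kinase. An overnight reaction could hide a slower rate.
5. Estimate f in embryo extracts using phosphate-affinity gels. Identify the bands with phosphatase treatment and a serine-to-alanine construct.
6. If there is a phosphosite immediately upstream, compare synthetic peptides carrying one and two phosphates. The second can severely weaken binding and confuse results from kinase-treated material.

Should the mutant match or beat the paralogue, report it as a weakened binder, and look to phosphorylation and other partners for the rest of its defect.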